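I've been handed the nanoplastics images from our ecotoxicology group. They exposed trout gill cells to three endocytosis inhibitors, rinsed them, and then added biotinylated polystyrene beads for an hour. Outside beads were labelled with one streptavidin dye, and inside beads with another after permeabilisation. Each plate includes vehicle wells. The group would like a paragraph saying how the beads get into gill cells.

My first impulse is to rank the drugs by lost internal signal, but that assumes the beads stuck equally well in every well. The drugs came first. With DNA nanostructures, such pretreatment can reduce surface binding as well as uptake, even through synthetic anchors, so I cannot assume that passive sticking is safe either. That evidence is narrow and may not extend to plastic or fish cells. I'll plan for both signals to fall and check the outside channel to see whether they did.

I also shouldn't count on missing internal beads turning up on the surface. The medium kept supplying beads, so the total was never fixed.

First I need to know that buffers and timing matched, and that each dose was titrated against cell health and binding. I'll also ask for unpermeabilised wells. If they show much of the second dye, outside beads are being counted as inside.

Then I'll subtract background and work out two per-cell ratios for each drug: S is treated surface over vehicle surface, and I is treated internal over vehicle internal. This keeps each dye on its own scale. The comparison between them matters most. Where I is far below S, entry was probably hindered. Where they sink together, poorer attachment could account for it. If S stays near one, the simple reading becomes more credible.

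I won't present I/S as an exact correction, since uptake may not follow binding proportionally. I'll request a bead dilution series in vehicle wells, plot inside against outside, and look for drugs that land below the curve.

Before naming a route, I want a binding assay at 4 °C, checking that entry really stops in these cold-tolerant cells. The beads are already unanchored, so a different coating will be my second attachment chemistry. My paragraph will report attachment and entry separately, and propose a pathway only where lost binding cannot explain the drop.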